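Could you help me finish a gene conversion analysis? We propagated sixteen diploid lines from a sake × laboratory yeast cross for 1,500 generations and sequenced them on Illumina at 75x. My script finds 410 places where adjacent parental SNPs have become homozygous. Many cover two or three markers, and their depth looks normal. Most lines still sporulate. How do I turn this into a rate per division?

Diploid genotypes are inferred from aligned reads, and nearby SNPs sit on many of the same reads. One alignment error can therefore make several look homozygous at once, even at 75x. Normal depth argues against deletion but cannot verify those genotypes, so 410 may be an overcount.

1. Keep sites that were heterozygous in your founder and can be called throughout.
2. Before joining nearby runs, require ten consecutive SNPs from the same parent. Leave smaller candidates uncounted, and don't label them conversions.
3. Sequence all four spores of one tetrad from each of several lines. Genuine homozygosity gives 4:0, whereas 2:2 or 3:1 refutes it.
4. Tabulate the refuted fraction by marker count, and put your final threshold at the smallest count from which refutations cease. Ten has only been established narrowly, so this check matters.
5. Apply it to all sixteen lines, including those that won't sporulate, and divide accepted tracts by 16 × 1,500 divisions.

Describe this as a conservative tract rate, and show how it moves with the threshold. Any short conversions you verify by spores or Sanger sequencing can be reported separately.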